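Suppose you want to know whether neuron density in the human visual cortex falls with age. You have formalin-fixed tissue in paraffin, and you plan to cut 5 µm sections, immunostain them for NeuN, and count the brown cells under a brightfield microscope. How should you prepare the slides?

You may remember that the order of steps matters when we map fibers by scattered light. In at least some thin human brain sections, unstained gray matter loses its orientation signal after xylene, so we scan those in wax first. But look at what we are measuring today. We are counting cells marked by a colored deposit, and that count owes nothing to scattering from fibers. The antibody also needs the wax gone to reach its target. So dewax as usual, rehydrate, retrieve the antigen, stain and count.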